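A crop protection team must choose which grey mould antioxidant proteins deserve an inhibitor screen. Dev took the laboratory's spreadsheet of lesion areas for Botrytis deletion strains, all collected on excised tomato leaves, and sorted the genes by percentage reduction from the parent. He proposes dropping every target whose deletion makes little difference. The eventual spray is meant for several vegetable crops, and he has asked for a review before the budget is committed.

Lesion areas arise from an encounter between a fungal strain and a particular leaf, so each number reflects both. On excised tomato, strains with poor defences against reactive oxygen can look almost healthy while struggling on intact plants of other species. Dev's cutoff could therefore discard useful targets, including the regulator AP1.

Before ranking, he should run all strains simultaneously on tomato and on attached bean, Nicotiana benthamiana and Arabidopsis, starting from ungerminated spores. He should record how often lesions form and express their area, minus the droplet, relative to the parent within each host and run. A model containing strain, host and their interaction, with run and plant accounted for, will show whether one ranking is defensible. If the interaction is supported, he needs a ranking per host.

For shortlisted genes, he should calculate mutant/parent on RBOHD-impaired Arabidopsis divided by mutant/parent on wild-type Arabidopsis. A value above one, judged with its confidence interval, links the weakness to the plant's burst.

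Support for this choice of hosts is narrow, so he should also pilot the intended crop cultivars.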